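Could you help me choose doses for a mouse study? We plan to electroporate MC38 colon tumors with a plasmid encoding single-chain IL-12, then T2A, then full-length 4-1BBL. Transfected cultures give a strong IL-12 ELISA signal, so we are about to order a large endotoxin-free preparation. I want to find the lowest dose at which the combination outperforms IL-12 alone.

Before choosing doses, rebuild the plasmid as 4-1BBL, T2A, IL-12. Placed behind the cytokine, this type II membrane ligand can almost vanish from the surface while secretion looks normal, so you could end up comparing IL-12 with itself. That risk far outweighs leaving a T2A remnant on the ligand's extracellular end.

Keep the ligand's signal anchor, remove its stop codon, and retain the p40 signal peptide. At about 48 hours, stain intact cells for 4-1BBL and repeat the ELISA, using separate plasmids as your benchmark. Start dose finding once both products are confirmed.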